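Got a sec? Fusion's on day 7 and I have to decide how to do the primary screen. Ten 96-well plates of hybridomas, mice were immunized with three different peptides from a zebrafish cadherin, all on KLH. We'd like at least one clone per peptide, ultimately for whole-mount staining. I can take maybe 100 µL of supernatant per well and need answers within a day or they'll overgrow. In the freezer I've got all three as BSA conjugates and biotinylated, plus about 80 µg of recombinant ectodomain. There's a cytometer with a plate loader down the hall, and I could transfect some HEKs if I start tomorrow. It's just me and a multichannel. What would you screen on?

I'd screen by ELISA on the ectodomain, provided it contains all three peptides, since binding the protein is a better bet for whole mounts.

- Coat overnight with 50 µL at 1 µg/mL, using about 50 µg overall. Test 50 µL of supernatant with Fc-specific anti-mouse IgG, including immune serum and medium controls.
- Expand positives, then assign them on the separate BSA conjugates.
- If a peptide has no hits or lies outside the ectodomain, screen the remaining supernatant on its biotinylated version.

Skip HEK flow for the primary, since it's a lot for one person. Fix embryos now and test hits with your actual staining protocol, because fixation can hide epitopes. Freeze backups and subclone the best promptly.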